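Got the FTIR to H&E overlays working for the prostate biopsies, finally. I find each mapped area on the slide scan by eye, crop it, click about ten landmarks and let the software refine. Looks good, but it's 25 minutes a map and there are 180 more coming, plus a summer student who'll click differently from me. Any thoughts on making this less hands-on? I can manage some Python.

I'd automate the finding and clicking with template matching, keep the refinement step, and have a person just approve each overlay. Your finished maps make a ready test set.

Score the search with restricted mutual information, which penalises tissue paired with background. Correlation is unreliable between these modalities, and plain mutual information (MI) can count tissue on glass as agreement, pulling maps towards core edges.

Read the slide scan with OpenSlide and downsample to the FTIR pixel size, blurring slightly to match. Label background 0 in both, using near-white H&E pixels and low integrated absorbance in the raw spectra, before scatter correction. Cluster the rest by k-means, starting with eight spectral and ten colour clusters. Maximise MI + m·log(1−α) + b·log(1 + αm/b), where MI includes background, m is the fraction of pixels that are background in exactly one image and b the fraction in both. Start with α = 0.25, use one log base, and drop the last term when b = 0.

With scale known, you only need position and rotation. Search a coarse position grid with rotations in 2 to 3 degree steps, halving the spacing around high scorers. Add the mirror image if orientation varies, and mask the empty corners that rotation creates. Refine the best few distinct matches in SimpleITK using Mattes mutual information on amide I and greyscale H&E, rigid first and then affine, checking that m stays small. Save the transform, crop offset and a checkerboard overlay. Move labels onto the FTIR grid with nearest neighbour interpolation, so the spectra stay untouched.

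Expect some misses. Try it on 15 to 20 finished maps, including awkward ones, and measure the error against your landmarks. One or two FTIR pixels is a reasonable target on the same section, though adjacent sections will be worse. Prostate cores can look alike, so flag cases where a second location scores nearly as well, or the scale changes by more than a few percent. If small maps keep getting lost, match the instrument's visible overview to the H&E and place them by stage coordinates.

The student can then review overlays and rescue failures with three rough clicks in napari. Those clicks only start the refinement, so who makes them should matter little, which you can confirm by both doing the same ten maps. Have them note the core and save an overview screenshot at acquisition too.

Allow two or three days for scripting, against 75 hours by hand. Before you start, try three landmarks in your current software, as it may refine just as well from those as from ten.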